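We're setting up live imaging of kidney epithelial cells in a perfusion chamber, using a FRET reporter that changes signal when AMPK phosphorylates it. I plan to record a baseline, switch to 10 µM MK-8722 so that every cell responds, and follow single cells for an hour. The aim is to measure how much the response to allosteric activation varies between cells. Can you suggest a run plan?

An AMPK substrate reports kinase activity in the same way whether drug binding or rising AMP caused it. MK-8722 can bring in the AMP route at a few micromolar and depress respiration by 10 µM. Your variation could therefore partly reflect which cells have the most vulnerable mitochondria.

1. Settle the concentration before anything else. Expose separate chambers to doses spanning 0.1 to 10 µM for an hour in imaging medium. Add vehicle and phenformin chambers as resting and stressed references.
2. Blot parallel cultures for phosphorylated ACC, raptor and AMPK Thr172. Image at the smallest dose that phosphorylates the substrates well while barely moving Thr172. Expect roughly 1 µM or below, though few cell types have been characterised.
3. If Thr172 rises, suspect stress, but remember that bound drug can also slow its dephosphorylation. To tell these apart, compare cells expressing wild-type γ1 with cells expressing AMP-insensitive γ1 R299G. A direct response should persist in the mutant, while an AMP-driven one shrinks.

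Avoid turning up the dose to recruit weak responders, since you may be recruiting them through stress.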